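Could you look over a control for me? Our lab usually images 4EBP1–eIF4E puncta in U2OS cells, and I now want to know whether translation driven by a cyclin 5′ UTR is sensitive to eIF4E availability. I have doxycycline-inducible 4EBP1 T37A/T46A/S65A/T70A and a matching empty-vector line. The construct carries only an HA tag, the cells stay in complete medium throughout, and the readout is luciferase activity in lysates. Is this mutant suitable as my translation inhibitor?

Most people would induce this 4A mutant and compare it with empty vector, and that is the right plan here.

The mutant causes trouble when 4EBP1 and eIF4E carry multimerizing tags and 4A is assumed to give maximal puncta regardless of mTORC1. Such reporters can still gain puncta under Torin1, probably through additional phosphorylation sites. Results differ between labs, so check that with vehicle and Torin1 if you return to imaging. Your protein has only an HA tag, and you are measuring translation. It needs to sequester eIF4E, but nothing in your conclusion requires maximal binding.

1. Grow both lines with and without doxycycline, so that you can recognize effects of the inducer.
2. Introduce the cyclin UTR reporter and, in parallel, a control UTR reporter.
3. Confirm induction with an HA blot and eIF4G displacement with a cap pull-down.
4. Divide luciferase activity by reporter mRNA, then compare induced with uninduced cells across independent replicates.

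A larger drop for the cyclin UTR supports greater dependence on eIF4E. You need no further mutations.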